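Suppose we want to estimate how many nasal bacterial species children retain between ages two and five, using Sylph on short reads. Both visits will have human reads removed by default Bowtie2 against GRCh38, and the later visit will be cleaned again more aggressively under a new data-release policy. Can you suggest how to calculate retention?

Divide the species shared between visits by those present at age two, but only after filtering both visits identically. Adding Bowtie2 `--very-sensitive-local` with unpaired mates to your default cleanup erases around two-thirds of Sylph's detections per nasal sample, which would resemble species lost with age. That happens despite steady overall composition and minimal viral loss in simulations.

Use that pass with T2T-CHM13 for release, removing pairs when either mate aligns. Gauge its impact by profiling 5 to 10 samples with and without it, then compute retention under a single, reported filter.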